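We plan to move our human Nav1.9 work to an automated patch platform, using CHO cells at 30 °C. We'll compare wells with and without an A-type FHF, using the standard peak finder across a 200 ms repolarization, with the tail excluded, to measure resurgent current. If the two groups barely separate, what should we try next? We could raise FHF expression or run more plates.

First ask what else that peak finder can pick up. When a readout includes a sizeable contribution from something besides its target, negatives read positive and real contrasts shrink. Calipers on small mouse cheek tumors do this by including normal muscle. The starting volume is inflated, growth looks smaller than it is, and extra readings cannot help.

Your FHF-free wells may have a similarly padded baseline. In HEK293 cells at room temperature, Nav1.9 alone produces a lasting current that emerges over tens of milliseconds, probably window current. If it dominates both your groups, you could dismiss an FHF that works. With different cells and a warmer bath, that remains a suspicion.

So inspect the time courses before changing expression. FHF-mediated resurgence in Nav1.9 is quick, peaking around 2 ms at room temperature and possibly sooner in yours. Overlay normalized traces near −85 mV, where it should be largest, and run 1 s steps across your voltage range to see what persists. If only FHF wells have an early hump, confine the peak finder to the gap between the control tails and the slow rise. Export the late current separately, with any end-of-step baseline correction switched off.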